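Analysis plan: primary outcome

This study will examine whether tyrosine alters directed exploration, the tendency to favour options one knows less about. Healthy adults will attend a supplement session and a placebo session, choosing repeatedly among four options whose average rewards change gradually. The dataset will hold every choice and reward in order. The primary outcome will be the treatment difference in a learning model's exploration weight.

We will fit two models that differ only in how they represent choice repetition. In healthy adults on this task, the customary bonus for the previous choice puts tyrosine's exploration effect near zero, whereas a clearly better-fitting trace of all past choices gives a borderline decrease.

Both models will be hierarchical, with choice probabilities proportional to exp[β(μ + φU + ρH)]. Here μ is expected reward from a Kalman filter, and U counts distinct alternatives sampled since the option was last chosen. Consistency β, exploration φ and repetition ρ each receive a treatment shift.

The trace H starts each session at zero and updates for every option as H ← H + α(chosen − H), with chosen coded 1 or 0. The customary model fixes α at 1. The other estimates it between 0 and 1, with its own shift.

Agreeing φ shifts will be reported as such. Because recovery of shifts is not established, disagreement will prompt fitting both models to simulated shifts in φ, ρ and α, singly and jointly. We will adopt the trace estimate if that model distinguishes them and has better leave-one-out fit on our data. Otherwise, we will report both as model-dependent.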